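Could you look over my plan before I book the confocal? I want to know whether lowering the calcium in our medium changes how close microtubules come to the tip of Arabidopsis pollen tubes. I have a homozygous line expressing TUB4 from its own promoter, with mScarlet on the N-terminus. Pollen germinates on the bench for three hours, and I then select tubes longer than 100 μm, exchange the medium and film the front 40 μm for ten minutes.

Your line suits this experiment. Tagged tubulin becomes a problem when you need to see inside Arabidopsis grains, where it stays largely diffuse and you would want a LAT52-driven MAP4 binding-domain reporter. Your recordings cover only established tubes, and N-terminal mScarlet-TUB4 is one of the fusions that labels them. I would proceed as follows.

1. Spend the start of the first session checking tubes in normal medium, because experience with these markers varies among labs. Look for long bundles in the shank, short filaments behind the tip and an almost empty apex.
2. Treat a spare dish with 1.5 μM oryzalin. The filaments should vanish in about 15 minutes.
3. Exchange the medium for either low-calcium or normal medium, keeping imaging settings identical. The normal exchange controls for handling.
4. Measure the distance from the apex to the nearest filament over time, along with elongation rate, since a stalled tube may reorganise its tip.
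5. Repeat with pollen from separate plants on separate days, and compare the changes between treatments.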